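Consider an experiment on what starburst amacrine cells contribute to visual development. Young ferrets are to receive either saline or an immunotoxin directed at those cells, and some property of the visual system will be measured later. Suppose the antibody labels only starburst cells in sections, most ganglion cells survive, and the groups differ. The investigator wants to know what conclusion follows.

Such data arise in three stages: a conjugate enters a living eye, some set of cells dies, and the remaining circuit develops and produces the measurement. The group difference therefore reflects everything the treatment changed.

Antibody staining does not define that set of cells, since it reports only binding in fixed tissue. Ganglion cell survival describes just one class. In developing ferret retina, both look reassuring while horizontal cells fall by about 90%, as severely as starburst cells, and the retina thins. This is established centrally for Ferret VAChT-SAP at one dose on postnatal days 9 and 10. Under other conditions, assume neither selectivity nor identical damage.

It follows that the losses must be measured, and each step comes from that need.

1. Loss is relative, so process treated and saline retinae together. Fix for 10 minutes in 4% paraformaldehyde and immerse in 30% sucrose.
2. Damage extends beyond the target's layer, so cut 18 μm cryosections spanning the whole depth. Block for 4 hours in 10% donkey serum with 0.3% Triton X-100.
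3. An unstained class disappears unnoticed. ChAT (1:50), Brn3a (1:50) and recoverin (1:1,000) show starburst cells, ganglion cells and photoreceptors, but it takes calbindin (1:1,000) and calretinin (1:500) to expose the horizontal cell loss. This is the decisive addition. Incubate overnight at 4°C, wash, apply secondaries (1:200) for 2 hours, wash and mount with DAPI.
4. Those two markers label other cells too, so identify horizontal cells at the outer edge of the inner nuclear layer.
5. Density varies with location, so count two 1-mm fields, 500 μm either side of the optic nerve head, in four to six sections per retina, and measure thickness.

Finally, losses that occur together cannot be separated as causes by counting them. Assign the group difference to the treatment, and describe a lesion involving several classes as a general disruption of retinal circuitry.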